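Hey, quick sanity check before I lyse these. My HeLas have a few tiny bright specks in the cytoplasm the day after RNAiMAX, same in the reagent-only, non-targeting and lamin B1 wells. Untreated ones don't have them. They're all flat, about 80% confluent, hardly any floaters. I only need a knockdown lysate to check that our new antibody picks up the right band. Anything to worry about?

No, go ahead and lyse them on schedule. Specks in every well that got RNAiMAX, including reagent-only, are almost certainly internalised lipid complexes or lipid droplets. Flat cells with hardly any floaters are tolerating the transfection well, and the specks won't affect your blot.

The one thing I'd consider is timing. Lamin B1 is long-lived, so at 24 hours the band may have barely dropped. If today is only the day after transfection, wait until 48 to 72 hours for a clearer antibody test. At 80% confluence, you can split them about 1:3 now, which also helps because continued division dilutes the existing lamin.

When you harvest, rinse with cold PBS and lyse directly in SDS sample buffer, or use RIPA with protease inhibitors and sonicate before spinning, since mild lysis leaves much of the lamin in the pellet. About 100–150 µl suits one well of a six-well plate.

Load equal amounts, around 10–20 µg, of the non-targeting and knockdown lysates side by side, with a loading control. You're looking for a band at about 66–70 kDa that fades clearly in the knockdown lane. Keep the membrane whole so you can see any other bands the antibody picks up.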